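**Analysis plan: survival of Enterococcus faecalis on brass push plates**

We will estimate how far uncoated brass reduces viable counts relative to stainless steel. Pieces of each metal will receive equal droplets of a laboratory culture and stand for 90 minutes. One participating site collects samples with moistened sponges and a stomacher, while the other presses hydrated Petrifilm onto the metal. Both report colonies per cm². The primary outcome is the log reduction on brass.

Sponge and film results will not be combined. Although they agree closely on steel, films can recover 100–1,000 times more from copper, probably because injured cells revive on gel but die during stomaching. The size on this brass is unknown, so both sites will apply both methods to separate, equal areas of each metal. We will calculate G = mean log10(film count) − mean log10(sponge count), taking G(brass) − G(steel) as the alloy's contribution. Each method will have its own reported log reduction. Gaps involving blank sponge plates will be given as lower bounds.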